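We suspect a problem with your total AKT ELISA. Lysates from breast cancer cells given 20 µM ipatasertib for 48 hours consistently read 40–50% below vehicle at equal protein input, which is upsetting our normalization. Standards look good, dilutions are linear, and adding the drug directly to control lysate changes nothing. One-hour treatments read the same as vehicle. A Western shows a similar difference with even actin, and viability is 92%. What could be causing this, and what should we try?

Total AKT has most likely really fallen, as it can with prolonged, high-dose treatment with ATP-competitive AKT inhibitors. The extent varies with drug and cell line. The Western agrees, and your linearity, drug addition and one-hour controls argue against assay interference.

Normalize to protein input and report phospho and total AKT separately, since halving total AKT alone doubles their ratio. Use phospho-PRAS40 to confirm inhibition, because ipatasertib can raise phospho-AKT while blocking its activity. Accept batches with reduced phospho-PRAS40 at equal input, whether or not total AKT falls.

If you need to follow up:

1. To exclude movement into the insoluble fraction, lyse cells directly in hot SDS buffer and blot, ideally with an antibody to another AKT epitope. If the difference disappears, revisit extraction or antibody recognition.
2. Compare 1, 5 and 20 µM at 6, 24 and 48 hours, since a lower dose or shorter treatment may preserve AKT.
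3. If the mechanism matters (increased turnover or reduced synthesis), start with AKT1/2/3 qPCR.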